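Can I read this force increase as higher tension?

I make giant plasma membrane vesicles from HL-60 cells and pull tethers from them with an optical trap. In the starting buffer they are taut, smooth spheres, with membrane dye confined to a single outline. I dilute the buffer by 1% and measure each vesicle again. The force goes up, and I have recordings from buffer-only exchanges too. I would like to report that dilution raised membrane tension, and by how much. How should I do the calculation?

Best answer: Your reading is right, and the standard conversion applies.

Swelling can mislead when the membrane has spare area. Intact leukocytes are covered in folds that can apparently open at almost constant tension, so neither a larger volume nor a rescued phenotype shows that their tension rose. Results in cells differ between labs, so check with paired tethers if you return to whole HL-60 cells.

Your vesicles, however, start as taut spheres, with no folds or internal tubes showing in the dye. A sphere already encloses the most volume its area allows. Incoming water has to stretch the bilayer, which raises tension. You can proceed as follows.

1. Check the size of the stretch with A/A₀ = (V/V₀)^(2/3). A 1% dilution adds at most about 1% in volume and 0.7% in area. Bilayers generally rupture at a few percent, so keep the steps small.

2. Subtract the trap's zero-force baseline, and take the steady holding force before and after dilution. Use the same tether length and waiting time throughout.

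3. Convert each force with T = F²/(8π²κ), where κ is the bending rigidity. These vesicles lack an actin cortex, so cortical adhesion does not contribute.

4. Calculate the fold change for each vesicle as (F_after/F_before)². You do not need a value for κ, provided that it stays constant. Hold the temperature steady for that reason.

5. Treat the buffer-only exchanges identically, to account for flow and drift.

6. Inspect the recordings for an abrupt loss of force or optical contrast, which can mark a broken tether or a leak. State how many vesicles you excluded.

7. Report the average tension ratio and its confidence interval beside the control value.

If the increase exceeds that in your controls, you can say that dilution raised the tension.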